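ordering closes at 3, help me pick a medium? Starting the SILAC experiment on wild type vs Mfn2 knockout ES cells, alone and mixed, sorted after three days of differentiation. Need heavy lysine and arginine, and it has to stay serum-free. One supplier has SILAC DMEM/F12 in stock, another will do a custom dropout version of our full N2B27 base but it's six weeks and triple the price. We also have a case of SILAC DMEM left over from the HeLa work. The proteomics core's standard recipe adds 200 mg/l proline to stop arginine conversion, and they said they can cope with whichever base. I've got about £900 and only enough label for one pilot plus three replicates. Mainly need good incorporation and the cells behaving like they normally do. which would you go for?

Order the in-stock SILAC DMEM/F12, but skip the core's extra proline. With N2 and B27 it's close to your usual medium, and ES cells generally do well in it. The custom base isn't worth the wait or money before a pilot, and the leftover DMEM lacks several F12 nutrients, including proline, so it's a bigger change.

Proline can repress the stress response that keeps mitochondrial mutants alive. With none, competition can stop, while an extra 0.5 mM can kill even wild types grown alone, and the core's 200 mg/l is 1.7 mM. This may not hold in every lab, so check it in your pilot.

Before 3, check that you have:

- Enough base for prelabelling, differentiation and light controls, ideally from one lot.
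- Heavy Lys8 and Arg10, their light equivalents, and proline.
- N2, B27, 2-mercaptoethanol and your usual 2i/LIF or equivalent.
- Glucose, glutamine and pyruvate if the formulation omits them, as some SILAC versions do. Match your usual levels, since Mfn2 knockouts may be sensitive to changes.

Don't mix in ordinary Neurobasal, because its light lysine and arginine would ruin incorporation. Use your normal final concentrations of N2 and B27, and about 120 mg/l each of lysine and arginine hydrochloride to approximate N2B27, adjusting for the label's mass and salt form. Keep total proline near 0.2 mM (23 mg/l), counting what's in the base, in both heavy and light media. Feed daily at your usual density so it doesn't run out.

I'd run the pilot like this:

- Compare the new base, with and without the core's proline, against normal N2B27 using light amino acids first, which costs no label. Check growth, death in monocultures, day three differentiation markers and the mutant fraction in mixed cultures.
- Prelabel both lines in small wells for at least six doublings, roughly three passages, and keep the label on throughout differentiation.
- Ask the core to confirm over 95% incorporation and minimal heavy proline before starting the replicates.

Mixed cells share one medium, so label whole cultures, such as heavy mixed versus light alone, and combine equal numbers of the same genotype after sorting. Swap labels in one replicate.

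If conversion is high, ask the core to correct for it computationally, or lower arginine and recheck behaviour. If the base itself changes behaviour, add lysine- and arginine-free Neurobasal 1:1 if you can source it, keeping the custom order as your last resort.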